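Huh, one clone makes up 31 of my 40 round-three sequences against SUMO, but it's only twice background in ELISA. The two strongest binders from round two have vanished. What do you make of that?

Most likely a fast grower has taken over during amplification. Clones that are truncated or poorly expressed burden the cells less, and by round three that can outweigh better binding. Your two good binders may well still be there, since 40 sequences will miss a clone at 2% nearly half the time. Take them forward from your round-two stocks, or have them synthesized.

The next possibility is that the clone recognizes something else in the selection, such as streptavidin, the tag, blocker or plastic. Switching the capture method and blocker, with a depletion step first, deals with that. Less likely, it's a real SUMO binder that displays poorly or loses its epitope when SUMO is coated directly, in which case purified protein and captured antigen should rescue the signal.

Read its full sequence first, looking for deletions, frameshifts and amber stops. An amber clone can display in TG1 yet give little soluble protein. Then run one phage ELISA at matched titers alongside the two good binders, testing SUMO presented as in the panning, an unrelated protein with the same tag, and the blocked surface alone. Add wells coated with antibody against your display tag. Equal signal on the controls points to a background binder, while weak but specific signal with low display makes it worth purifying. To confirm a growth advantage, mix it equally with a good binder, amplify once without selection and sequence the mixture.

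For more binders, skip round four and screen one or two 96-well plates from round two, sequencing only the positives. Deep sequencing of the saved rounds is a good fallback if you keep finding the same clones.

If you do repeat round three, use about 10 nM biotinylated SUMO in solution and pick colonies straight from the infected eluate. Keep 2% glucose in the medium until phage production if yours is a lac-driven phagemid, and expand on plates at 30 °C to limit competition.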